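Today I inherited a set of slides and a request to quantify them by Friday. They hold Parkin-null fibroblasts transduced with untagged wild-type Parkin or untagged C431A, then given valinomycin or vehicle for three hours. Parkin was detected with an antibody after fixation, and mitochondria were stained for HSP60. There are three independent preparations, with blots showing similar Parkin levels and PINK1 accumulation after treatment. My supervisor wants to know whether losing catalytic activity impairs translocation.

Most people would start by counting cells with mitochondrial Parkin and comparing the two genotypes. Before doing that, I should ask whether anything could carry the dead enzyme to mitochondria without ubiquitination. That happens when Parkin is fused to something that self-associates, such as dimeric GST or oligomeric Ash, probably because one molecule bound to phospho-ubiquitin brings its partners along.

These proteins have no tag, and the antibody arrived after fixation, so it could not have clustered them in living cells. The straightforward count is right, and I have nothing to reclone.

I will code the slides, score over 100 Parkin-positive cells per condition in each preparation, and divide the number showing enrichment on HSP60-stained mitochondria by the number scored. Then I will compare genotypes against their vehicle controls, treating each preparation as one replicate.

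I expect clear wild-type translocation and poor C431A translocation, since the mutant cannot supply more ubiquitin for PINK1 to phosphorylate. If I see that, I will report that efficient recruitment requires catalysis under these conditions.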